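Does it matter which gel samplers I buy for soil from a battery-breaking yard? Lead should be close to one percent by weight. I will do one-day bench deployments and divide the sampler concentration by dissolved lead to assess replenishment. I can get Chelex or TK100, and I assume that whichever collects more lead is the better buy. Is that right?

No, a bigger reading need not mean a better estimate. Expect TK100 to come out about three to ten times higher in your sort of soil, possibly turning a ratio near 0.2 into 0.7 or above 1. Most likely it acidifies the soil and strips off lead, but method or run effects could be involved. So before pinning any gap on TK100, check both types against a stirred, pH-buffered lead standard. TK100 earns its place for strontium, including strontium and lead isotopes together. For replenishment, buy Chelex first.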